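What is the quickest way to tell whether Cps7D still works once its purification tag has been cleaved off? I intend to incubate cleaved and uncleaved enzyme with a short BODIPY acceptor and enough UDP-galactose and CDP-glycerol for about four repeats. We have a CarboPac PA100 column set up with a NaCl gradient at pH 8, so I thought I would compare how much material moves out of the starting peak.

Best answer: Score both reactions on a 25% polyacrylamide gel, with a no-acceptor control for each enzyme.

On your column, that acceptor can gain at least five complete repeats and barely move. Every galactose shifts it earlier and every glycerol-phosphate shifts it later by roughly as much. A four-repeat product can therefore sit in what you would integrate as starting material, and even the uncleaved enzyme could look dead.

For loading, start with 10 µl of sample plus 10 µl of 2 M sucrose. Run unreacted acceptor next to the two complete reactions and their controls, then stain with Alcian blue/silver. The controls are essential, since Cps7D also makes untagged polymer from scratch and that stains too. Take the gel as evidence of extension without counting repeats from it, as its resolution over this range is not established.

Save the column for single transfers and longer polymers. Call the cleaved enzyme active if its lane contains products missing from both its no-acceptor lane and the unreacted acceptor lane.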